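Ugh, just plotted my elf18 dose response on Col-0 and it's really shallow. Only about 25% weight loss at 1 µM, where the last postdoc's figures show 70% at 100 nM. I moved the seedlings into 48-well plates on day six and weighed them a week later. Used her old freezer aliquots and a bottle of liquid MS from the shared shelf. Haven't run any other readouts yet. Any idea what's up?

My first suspect is the old elf18, with late transfer second. Col-0 should be strongly stunted at 100 nM, so her figures are a reasonable target.

- The peptide may have lost activity, especially if stored dilute or repeatedly thawed. Make a fresh stock at 1 mM in sterile water and freeze single-use aliquots in low-binding tubes.
- Six-day-old seedlings already carry weight that treatment can't remove. Transfer matched seedlings on day four or five and grow them for 10 to 12 days.
- Your mocks may be growing poorly, which compresses the difference. The shared MS might lack sucrose, and small wells run short of medium. Make her recipe fresh, typically MS with 1% sucrose at pH 5.7, and use one seedling in 1 mL in 24-well plates.

Compare your raw mock weights with hers today if you can, since much lighter ones point to medium or growing time. Then test old against fresh or borrowed peptide at 100 nM in a leaf disc ROS assay, which gives you an answer by tomorrow.

For the repeat, run both stocks at 0, 1, 10, 100 and 1,000 nM with 12 seedlings each, plus efr at the top dose. If fresh peptide is still weak and the mocks grow well, try verified Col-0 seed from another source.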